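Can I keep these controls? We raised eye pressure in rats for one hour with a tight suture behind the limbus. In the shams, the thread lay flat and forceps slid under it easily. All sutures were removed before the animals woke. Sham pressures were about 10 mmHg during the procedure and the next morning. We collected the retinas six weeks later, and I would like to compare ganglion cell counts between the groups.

Pressure in this model comes from a loop compressing the globe, so your readings reflect how each loop fitted at the time. A flat sham becomes a problem when it stays on for weeks, because it appears to tighten and can cause hypertension by weeks three to five. Retained shams therefore need visible slack and weekly checks. Yours came off before the rats woke, leaving nothing to tighten during those six weeks. Keep the controls and compare the counts as planned, with the animal as your unit.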